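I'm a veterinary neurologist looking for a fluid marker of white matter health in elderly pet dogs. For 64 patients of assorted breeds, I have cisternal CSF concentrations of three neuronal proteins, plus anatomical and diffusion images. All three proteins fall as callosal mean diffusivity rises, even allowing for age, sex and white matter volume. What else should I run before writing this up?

Measure the ventricles, which vary widely among dogs. Big ones may lower concentrations by dilution and raise callosal diffusivity through fluid in bordering voxels. White matter volume adjustment and anisotropy cutoffs can leave both effects intact.

Take standardized residuals from ventricular volume ~ intracranial volume, and add them to each protein's model using the same dogs. Present both slopes with intervals. A steady slope supports independence from ventricular size, whereas a much smaller one is entangled with enlargement, though not necessarily false. This reasoning rests on sparse human evidence, so plot those residuals against your own measurements.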